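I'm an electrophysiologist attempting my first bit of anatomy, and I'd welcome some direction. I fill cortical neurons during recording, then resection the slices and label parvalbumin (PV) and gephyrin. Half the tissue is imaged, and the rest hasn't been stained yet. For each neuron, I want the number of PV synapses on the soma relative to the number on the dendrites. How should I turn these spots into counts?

Spots appear where enough protein accumulates to be seen, so synapses with little gephyrin go unrecorded. Limited evidence puts that at up to a third of somatic PV synapses and around a tenth of dendritic ones, which would depress your ratio.

Stain the remaining tissue for PV, VGAT and GABA-A α1. Accept PV terminals containing VGAT opposite α1 on your neuron, regardless of gephyrin. Then check what proportion of independently identified synapses you recover, preferably using electron microscopy, for soma and dendrites separately. Remove false positives and divide each tally by its proportion.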